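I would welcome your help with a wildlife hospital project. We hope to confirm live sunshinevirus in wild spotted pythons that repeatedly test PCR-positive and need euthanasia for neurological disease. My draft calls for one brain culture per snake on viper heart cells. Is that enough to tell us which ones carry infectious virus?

A quick brain-only result could label carriers negative. Carpet pythons inoculated months earlier have brain lesions without culturable brain virus, while high-load swabs, and often liver and kidney, give isolates. For wild spotted pythons, that remains unchecked.

Start with a few snakes, culturing hindbrain, a liver-kidney pool and that day's oral-cloacal swab beside positive and uninfected controls. Confirm lesions by histology, and require syncytia and qPCR for positives. If nothing grows, the comparison is inconclusive. Retain brain if it matches or beats the rest, and switch if they succeed where damaged brain fails.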